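Checking for parabrachial leakage when tracing cerebellar outputs

Bench experience in reporter mice is that AAV1-Cre injected into the cerebellar nuclei tends to infect some parabrachial neurons directly, even when the injection spot looks contained. Very little Cre activates a reporter, so a clean spot cannot establish that all labeling comes from the cerebellum. Trust established cerebellar targets, and treat unexpected ones that receive parabrachial input as unresolved.

Expect a lateral nucleus injection to label mainly established targets, including the red nucleus, superior colliculus, zona incerta, and motor and intralaminar thalamus, without robust spread to parabrachial targets. Still, expect sparse contralateral amygdala fibers and some cells in the reuniens and suprachiasmatic nuclei. All three regions receive parabrachial input. Larger injections covering all three cerebellar nuclei leak more toward the parabrachial nucleus and give dense ipsilateral fibers in the central and basomedial amygdala. This isn't a like-for-like comparison, because the nuclei infected and the side examined differ along with volume.

One possible explanation is that virus flows along the superior cerebellar peduncle into the surrounding parabrachial nucleus, which then labels its own targets. Alternatively, the amygdala fibers could be a real two-step cerebellar pathway, and the reuniens cells could reflect a sparse projection or a second synaptic jump.

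This experience comes from AAV1-eGFP-Cre in Ai14 mice. Check before relying on a contained spot with other constructs, titers, reporters or injection sites.

1. Limit the volume and aim dorsally, away from the peduncle. This is workable, though not shown to be better, and it can miss real targets. In the lateral nucleus, 120 nL covers most of the nucleus but can still reach the interposed, vestibular and cochlear nuclei.

2. Inspect the entire ipsilateral parabrachial nucleus and its targets, along with those neighboring nuclei. Reporter-positive parabrachial cells alone do not prove leakage, because this region also receives cerebellar input.

3. Compare your map with conventional tracing. Consistency across animals does not exclude leakage, which can recur with every injection.

If your conclusion depends on a parabrachial target, add a Cre-independent, non-transsynaptic marker of another color to the injection and look for marked parabrachial cell bodies. Their presence suggests leakage or retrograde uptake, while their absence makes leakage less likely without excluding trace infection.

Where direct infection is substantial, the first thing to try is excluding those animals and seeing whether the target persists in the rest.

By default, report established targets normally, and confirm unexpected ones independently, for example by retrograde tracing of each proposed step, before calling them cerebellar outputs.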